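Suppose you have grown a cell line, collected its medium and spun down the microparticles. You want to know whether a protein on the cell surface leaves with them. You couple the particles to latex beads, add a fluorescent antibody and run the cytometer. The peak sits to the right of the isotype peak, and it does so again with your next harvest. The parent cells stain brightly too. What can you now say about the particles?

You can say that antibody stuck to something. Antibodies can stick to microparticles that lack their target, and your isotype need not stick equally. That alone can roughly double the fluorescence, harvest after harvest, however bright the parent cells are.

So make microparticles that cannot carry the antigen. Take cells confirmed to lack it, preferably several types, and prepare their particles exactly like yours, all in serum-free medium. Stain equal amounts with the same clone, fluorochrome and concentration. Now subtract their fluorescence from that of your test particles. You may claim detection only if the difference consistently exceeds the variation among negative preparations. If both shift alike, you have detected no specific staining, although a little antigen could still be there.

What about the latex? Labs differ on whether blocking keeps antibody off it, so try each antibody on blocked beads without particles. If background persists, try staining and washing the particles before coupling. Neither order is proven better, and both need the antigen-negative particles, because empty beads cannot show you what sticks to a vesicle.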